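It is tempting to think that if S0859 changes neuronal firing in dish after dish, its target, a bicarbonate transporter, must be responsible. Yet the drug can also abolish responses at inhibitory GABA-A receptors, and every repeat reproduces both actions. Replication cannot separate two things that a treatment always changes together.

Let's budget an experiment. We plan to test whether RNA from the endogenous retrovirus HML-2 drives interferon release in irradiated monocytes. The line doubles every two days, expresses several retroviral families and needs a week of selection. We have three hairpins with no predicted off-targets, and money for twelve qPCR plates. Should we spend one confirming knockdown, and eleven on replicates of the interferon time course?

Nearly all that money buys precision on a single difference between treated and control. If the treatment lowers additional contributors, we will measure their sum very precisely and give it the wrong name. For the transporter, read HML-2, and for the receptors, read the other families whose RNA can induce interferon. We would overestimate HML-2's direct role, with narrow error bars.

The analogy has a limit. A cleaner tool can avoid a drug's side action, but here the spread possibly comes from interferon or NF-κB feedback, which even a perfect hairpin would trigger.

Although evidence is sparse, HML-2 knockdown can depress distant families with no predicted match. So move plates from the time course to validation, and measure about five other expressed families from the first plate onward. Six families, four hairpins counting the control, and two radiation conditions make 48 combinations per biological replicate, before reference genes and no-reverse-transcriptase controls. Budget enough replicates for a confidence interval to exclude a meaningful drop, because only then can you call a family spared.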